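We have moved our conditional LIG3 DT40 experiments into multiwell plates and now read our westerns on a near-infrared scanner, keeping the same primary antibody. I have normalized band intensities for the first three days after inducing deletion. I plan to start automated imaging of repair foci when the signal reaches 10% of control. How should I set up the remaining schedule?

Make loss of ligation activity your trigger for imaging. Incubate daily whole-cell extracts with linearized plasmid and compare the joined fraction with diluted control extract. LIG3 dominates this readout, although LIG1 and LIG4 sustain repair in intact cells.

Expect joining to be nearly gone by days 2 to 3 while the band persists. A better scanner still measures only antibody binding, so your threshold could delay imaging into apoptosis, around day 4. Aim for days 3 to 3.5, checking activity and apoptosis in your plates first, because experience differs among laboratories.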